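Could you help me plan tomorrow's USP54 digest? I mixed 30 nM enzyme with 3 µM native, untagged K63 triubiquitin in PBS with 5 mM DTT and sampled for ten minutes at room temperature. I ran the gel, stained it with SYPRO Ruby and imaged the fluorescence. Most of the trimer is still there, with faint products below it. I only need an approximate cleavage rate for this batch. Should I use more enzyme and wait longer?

Yes, do both. Raising the enzyme would be misleading if the chains carried FlAsH, which impairs USP54 and would call for switching to TAMRA–maleimide on a single proximal cysteine. Your chains are untagged, and they meet the stain only after electrophoresis, so no dye is present to affect the reaction.

Go up to 300 nM USP54, which is a normal starting concentration, and keep the substrate, buffer and temperature as they are. Take a zero sample, then stop aliquots at 1, 2, 5, 10, 20, 40 and 60 minutes. Carry a tube without enzyme through the full hour. Stain as before and choose an exposure that leaves the bands unsaturated.

Divide each trimer intensity by the zero value and fit the series to exp(−k_obs·t). Shift the sampling times if the decay is poorly covered. Record the result as an apparent rate at that enzyme concentration. Lingering dimer is normal, because USP54 cuts it less readily. These chains cannot show which bond went first, but your batch check does not require that.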